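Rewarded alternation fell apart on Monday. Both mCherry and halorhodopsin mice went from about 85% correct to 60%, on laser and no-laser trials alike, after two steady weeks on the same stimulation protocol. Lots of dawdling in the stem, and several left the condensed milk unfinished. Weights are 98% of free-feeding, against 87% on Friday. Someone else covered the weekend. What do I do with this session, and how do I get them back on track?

They almost certainly weren't hungry. Going from 87% to 98% means they got extra food over the weekend, which explains the dawdling, the unfinished milk and the drop in every condition.

Keep Monday's data on record, but exclude the whole session for all mice from the main analysis, and report the weights as the reason. Then I'd do the following:

- Ask what was fed, and check hoppers and bedding for leftover pellets.
- Resume the usual ration and weigh daily, letting them return to 85 to 90% over roughly three to five days, within your protocol's limits. Don't fast them to catch up.
- Once they're near target and drinking the milk promptly, run tethered sessions with the laser off, feeding afterwards.
- Restart stimulation after two consecutive days at your criterion, or at least 80% correct, and repeat the lost session.

If they still leave the milk at target weight, make a fresh batch and check the dilution. If they drink eagerly but keep choosing poorly, ask about weekend cage changes or lighting disruption and give a few days of retraining. Any mouse that stays sluggish needs a health check.

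For future weekends, leave preweighed daily rations, a weight sheet and a cage card saying not to fill the hopper.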